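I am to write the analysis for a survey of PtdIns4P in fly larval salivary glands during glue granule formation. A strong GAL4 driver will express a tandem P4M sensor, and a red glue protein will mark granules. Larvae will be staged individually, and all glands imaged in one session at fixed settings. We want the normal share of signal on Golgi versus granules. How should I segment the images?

Day-to-day intensity variation would be the usual concern, but a single session removes it.

Before drawing masks, I notice that every gland carries plenty of an avid binder aimed at the machinery being surveyed. Labelling can change living behaviour in ways no analysis undoes. Inducing a fluorescent tag with arabinose, for instance, can inexplicably reduce Pseudomonas secretion and spread inside host cells. My sensor might likewise disturb granule formation, and I would count stalled vesicles as granules, inflating their share.

I don't know that flies respond this way. Toxoplasma does: strongly expressed P4M builds a Golgi-like apical cluster of undersized vesicles containing dense granule cargo, probably through lipid sequestration, while growth continues normally. Tandem domains should make that worse. I'll request sensor-free glands and glands with a dim, weaker probe such as GOLPH3. The pipeline will segment the cargo channel first, compare granule size and clustering with sensor-free glands, and quantify lipid signal only at expression levels where those match.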